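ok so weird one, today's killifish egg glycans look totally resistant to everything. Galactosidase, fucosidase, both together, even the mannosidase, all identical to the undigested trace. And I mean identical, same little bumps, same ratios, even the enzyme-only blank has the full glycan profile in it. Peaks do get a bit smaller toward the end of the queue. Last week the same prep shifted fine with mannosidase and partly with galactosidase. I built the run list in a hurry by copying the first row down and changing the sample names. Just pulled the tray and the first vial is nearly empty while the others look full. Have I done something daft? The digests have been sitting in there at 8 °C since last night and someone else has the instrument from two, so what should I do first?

Only mildly daft: you almost certainly copied the vial position down with the first row, so every injection came from vial one. That explains the glycans in the blank, the nearly empty vial and the peaks shrinking as it ran low. Your digests should be untouched, and a night capped at 8 °C is very unlikely to have hurt them.

First, look at the vial position column in last night's run list. Then:

1. Make a new list with the correct positions, and check each row against the tray. Check the injection volumes and methods too, since those were also copied.
2. Sort out vial one, presumably your undigested control. Replace it if you have spare, or move what's left into a low-volume insert. If there's too little, use last night's first trace, which is a valid run of that vial.
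3. Check the other vials for bubbles or precipitate, make sure there's enough mobile phase, and equilibrate the column.
4. Run the mannosidase digest first, since it shifted well last week, then the enzyme-only blank. A shifted profile and a blank without the glycan pattern confirm the fix.
5. Follow with galactosidase, the double digest and fucosidase, plus a dextran ladder if you need glucose units. Count back from two using the full cycle time, leaving room for the wash, and keep your usual gradient so the traces stay comparable.

Anything that won't fit can go in the freezer at -20 °C, tightly capped, with fresh caps on any pierced vials. If the samples are in high acetonitrile, bring them to room temperature and mix well before injecting. You could also ask the next user to add them to the end of their queue if they're using the same column and solvents.

If the positions turn out to be correct, check the injection log and watch the needle during one injection, because the autosampler may be ignoring them. Either way, mark last night's files as repeats of vial one so nobody later reads them as enzyme resistance.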